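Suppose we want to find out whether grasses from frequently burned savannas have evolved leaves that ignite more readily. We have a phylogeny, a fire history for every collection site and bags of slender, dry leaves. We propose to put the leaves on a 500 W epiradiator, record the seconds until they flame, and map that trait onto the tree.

Each number arises as a leaf heats up and releases enough flammable gas to ignite. Thin grass touching the disc can do that almost instantly. All lineages would then look alike, and no evolutionary model could recover their differences.

So slow the heating. Rest the leaves on wire mesh a centimetre above the disc, where your thermocouple should read 370–400 °C, and expect roughly one to four seconds. This recipe has had little independent checking, so try your extreme samples first. Lift the mesh if they flash immediately, lower it if they only smoulder, and then use one height across the tree.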